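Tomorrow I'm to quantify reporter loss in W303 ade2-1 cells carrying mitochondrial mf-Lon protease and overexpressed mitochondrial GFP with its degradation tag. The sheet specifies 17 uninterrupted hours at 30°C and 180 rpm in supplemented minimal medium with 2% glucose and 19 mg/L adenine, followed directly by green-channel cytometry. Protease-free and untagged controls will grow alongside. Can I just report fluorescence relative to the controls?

A working mf-Lon strain of this background looks inactive when it is harvested with adenine still plentiful, as in exponential or heavily supplemented cultures. Mine will have spent 17 hours in 19 mg/L without fresh medium. By then the cells are starved of adenine, and in a working strain most have lost most of their reporter signal.

The ordinary comparison is therefore right. I'll follow the sheet, subtract background, and report median green fluorescence as a fraction of the protease-free value, with the untagged control beside it.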